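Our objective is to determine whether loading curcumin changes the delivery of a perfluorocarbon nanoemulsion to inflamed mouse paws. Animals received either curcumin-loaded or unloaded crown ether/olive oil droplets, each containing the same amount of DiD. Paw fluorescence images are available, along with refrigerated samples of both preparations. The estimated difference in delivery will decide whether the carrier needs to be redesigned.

Most analysts would start by comparing paw intensities directly. However, curcumin can dim DiD within shared droplets despite their distant spectra, mimicking poorer delivery. We will first read both resuspended preparations at matched dilutions and fixed gain, calculating R = (loaded − blank)/(unloaded − blank). If R differs from 1 beyond batch variation, each formulation will be calibrated separately. Evidence for this dimming is limited, and stock brightness may not carry over into tissue. Before any redesign, we will therefore confirm delivery with a dye that passes this comparison, trying DiR first.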